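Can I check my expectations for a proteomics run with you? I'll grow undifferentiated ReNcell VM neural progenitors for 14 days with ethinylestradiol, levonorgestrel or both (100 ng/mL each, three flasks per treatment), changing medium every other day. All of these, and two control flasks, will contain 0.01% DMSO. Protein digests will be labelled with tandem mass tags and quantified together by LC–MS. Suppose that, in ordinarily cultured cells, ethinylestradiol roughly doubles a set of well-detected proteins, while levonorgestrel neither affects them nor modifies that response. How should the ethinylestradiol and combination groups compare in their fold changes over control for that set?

The two groups should look essentially the same, with that set up roughly twofold over control in both (a log2 change near 1). The combination-to-ethinylestradiol ratio should be close to 1, and levonorgestrel alone should sit at control levels.

Two weeks in DMSO could matter if the solvent pushed those proteins to a ceiling or altered the cells' response to estrogen. However, 0.01% is only about 1.4 mM, a tenth of the 0.1% routinely used as a vehicle, and medium changes keep it at that level. An effect large enough to do either is unlikely. Any small baseline shift is shared by every flask, including the controls, and largely cancels in the ratios.

Since levonorgestrel neither affects these proteins nor modifies the response, ethinylestradiol drives the same increase in both groups. Co-isolated peptides may compress the measured tandem mass tag ratios to somewhat below two, but they will do so equally for both. The groups also share the same control denominator, so expect their fold changes to agree within replicate scatter.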